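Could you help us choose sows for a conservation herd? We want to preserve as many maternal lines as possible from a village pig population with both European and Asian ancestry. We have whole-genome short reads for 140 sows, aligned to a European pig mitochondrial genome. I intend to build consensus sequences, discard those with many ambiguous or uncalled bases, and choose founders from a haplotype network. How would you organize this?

Remap the sows to their own maternal lineages before discarding any. On a European reference, Asian-lineage sequences can accumulate spurious mixed and missing positions despite excellent depth and strict filters. Your quality screen could then remove the very lines you hope to save.

1. Draw a provisional coding-region tree with all the sows, and assign lineages.
2. Find a complete reference close to each lineage's root. Reject candidates with gaps, nonsense changes, numerous private mutations or clusters of reversions.
3. Map the whole herd to each reference in turn under the same settings. Use rank tests within lineages to see whether mixed and missing coding counts rise on the foreign reference. The effect may be small in your pipeline, and this will tell you.
4. Build each consensus from the matched alignment.
5. Now exclude sows whose mixed or missing count exceeds the upper quartile plus 1.5 interquartile ranges. Use separate limits if the lineages' distributions differ.
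6. Align the retained sequences, draw the network and choose founders across its branches.

Check any persistently extreme sample for contamination before giving up on that sow.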